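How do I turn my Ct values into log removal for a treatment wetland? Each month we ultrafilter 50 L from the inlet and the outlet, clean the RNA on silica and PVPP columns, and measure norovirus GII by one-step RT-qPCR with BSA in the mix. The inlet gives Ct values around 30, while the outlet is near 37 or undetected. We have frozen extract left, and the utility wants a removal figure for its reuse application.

Check the concentrations first, because outlet inhibition looks like removal. Humic substances can survive both columns, and BSA alone may barely help. Rerun samples and standards with T4 gene 32 protein at 25 ng/µL plus non-acetylated BSA at 400 ng/µL, both final. This can recover several cycles, probably by assisting reverse transcription. Results vary between labs, so compare norovirus RNA spikes in each extract and clean water, with and without the protein. Once delays are within about two cycles, calculate log10(inlet/outlet) from volume-corrected concentrations. Outlet negatives that stay inhibited are inconclusive.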